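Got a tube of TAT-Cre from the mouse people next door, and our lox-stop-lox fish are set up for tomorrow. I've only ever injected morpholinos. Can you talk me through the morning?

Inject much as you would a morpholino, but treat the protein gently and put about 1 ng into the cell. Protein isn't replenished, so underdosing is the main risk, giving mosaics or nothing.

1. Tonight, put dividers in and check the stock concentration in µg/µl and glycerol content.
2. In the morning, dilute on ice to 1 µg/µl in ultrapure water or buffered 150 mM KCl, with 0.05% phenol red. Activity varies, so also try 0.5, 2 and 5 µg/µl if the stock allows, keeping glycerol at 10% or below where possible. Don't heat it as you would a morpholino.
3. Spin cold for five minutes, load the supernatant and calibrate to 1 nl.
4. Pull dividers one tank at a time and inject about 50 one-cell embryos per dose, keeping uninjected and buffer-only controls.
5. Remove dead embryos that afternoon, and look from 24 to 48 hours, promoter permitting. Score for even expression at four days. If larvae are healthy but patchy, double the dose.

Have spare needles ready, since protein clogs them. If recombination is poor at tolerated doses, try Cre mRNA, from 25 up to 300 pg.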